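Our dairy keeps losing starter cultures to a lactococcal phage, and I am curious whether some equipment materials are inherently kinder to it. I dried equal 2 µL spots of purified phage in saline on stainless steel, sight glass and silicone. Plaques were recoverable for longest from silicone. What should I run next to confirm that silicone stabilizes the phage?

Rerun the comparison at equal plaque-forming units per wetted square millimeter. Saline beads on silicone, crowding the phage, and crowded deposits can outlast sparse ones regardless of material.

Measure each footprint photographically, then prepare each suspension at target density × footprint / drop volume. For 10⁴ units/mm², a 2.5 mm² spot needs 2.5 × 10⁴ units and a 12 mm² spot needs 1.2 × 10⁵. Report the differing doses and drying times. This approach is extrapolated from glass, so also test tenfold lower densities. If silicone still preserves phage longer at matched density, something beyond crowding is likely involved.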